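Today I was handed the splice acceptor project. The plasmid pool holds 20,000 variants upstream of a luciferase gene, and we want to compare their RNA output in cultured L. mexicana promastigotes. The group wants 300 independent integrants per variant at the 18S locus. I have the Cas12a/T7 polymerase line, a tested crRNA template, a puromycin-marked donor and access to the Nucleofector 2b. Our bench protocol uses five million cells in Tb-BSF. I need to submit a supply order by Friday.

I need six million integrants. Even with cutting, Tb-BSF gives around one per 2,000 cells, so our protocol would mean over two thousand pulses. The Lonza Basic Parasite Nucleofector kit should add about 20-fold, and loading 10⁸ cells adds another twentyfold per cuvette. Assuming 1%, I get 6 × 10⁶ ÷ (10⁸ × 0.01) = six cuvettes. I'll order twelve.

Each needs 20 mL of culture at 5 × 10⁶/mL, washed in Tb-BSF and taken up in 100 µL of kit reagent. I'll add 20 µL of heat-sterilized water containing 10 µg each of linearized donor and crRNA template, then pulse once on X-001, using Lonza's cuvette. Cells go into 20–50 mL, with Cas12a selection maintained and 40 µg/mL puromycin added at six hours.

Since that 1% comes from a single laboratory, I'll try one cuvette first and resize accordingly. For both pilot and pool, I'll plate limiting dilutions before growth and divide −ln(empty fraction) by input cells per well. Every passage must carry over six million viable transfectants, and I'll check representation by sequencing against the plasmids.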